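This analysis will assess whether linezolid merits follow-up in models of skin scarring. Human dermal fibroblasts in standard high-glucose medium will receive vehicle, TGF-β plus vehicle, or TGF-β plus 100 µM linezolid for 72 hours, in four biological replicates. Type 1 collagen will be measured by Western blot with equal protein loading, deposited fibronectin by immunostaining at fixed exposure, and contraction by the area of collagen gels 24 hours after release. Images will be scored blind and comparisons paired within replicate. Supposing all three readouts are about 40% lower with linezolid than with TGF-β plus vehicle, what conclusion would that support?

My first question is whether fewer cells could explain this. Linezolid at 100 µM is about 34 µg/mL, roughly twice a typical plasma peak, and it inhibits mitochondrial translation. But existing respiratory complexes disappear over days, and fibroblasts with ample glucose can rely on glycolysis, so I expect little death within 72 hours.

Could that glucose run out? Two millilitres at 25 mM supplies 50 µmol. Roughly 200,000 cells consuming a generous 1 pmol each per hour would use about 14 µmol, leaving a comfortable margin.

Slower growth is more plausible, and it could reduce fibronectin deposition and contraction. To lose 40% of the final cell number, though, cultures doubling roughly every 36 to 48 hours would have to miss about three quarters of a doubling out of at most two. That is a large effect for a drug that acts gradually. More importantly, collagen is compared at equal protein loading, so having fewer cells would not itself lower that band by 40%. Nuclear counts from the stained wells would show any smaller contribution to the other readouts.

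I would conclude that 100 µM linezolid attenuates TGF-β-driven collagen accumulation, fibronectin deposition and contraction, with reduced contraction meaning that treated gels stay larger. That supports follow-up in skin scarring models. It leaves the mechanism and efficacy in tissue open, so I would next establish the dose response at concentrations achievable in skin.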